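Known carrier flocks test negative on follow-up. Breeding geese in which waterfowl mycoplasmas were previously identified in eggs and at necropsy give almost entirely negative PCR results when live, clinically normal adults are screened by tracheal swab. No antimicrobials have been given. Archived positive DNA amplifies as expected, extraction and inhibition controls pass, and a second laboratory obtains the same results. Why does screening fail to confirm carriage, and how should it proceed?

Tracheal swabs are most likely missing the colonised site. Waterfowl mycoplasmas persist mainly in the cloaca and reproductive tract, consistent with the egg findings, and a second laboratory cannot detect what the swab never collected.

1. Resample about 30 birds per flock, including both sexes, with cloacal swabs plus phallus swabs or semen from ganders. Paired tracheal swabs will confirm the site effect.
2. Test sites separately with the existing PCR, retaining inhibition controls because faecal material can interfere.
3. If results remain negative, repeat during lay, since shedding can be intermittent.
4. Fall back on dead-in-shell embryos and on oviduct or phallus tissue from culled birds.

Continue to treat the flocks as carriers meanwhile, as negative tracheal results do not show clearance.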